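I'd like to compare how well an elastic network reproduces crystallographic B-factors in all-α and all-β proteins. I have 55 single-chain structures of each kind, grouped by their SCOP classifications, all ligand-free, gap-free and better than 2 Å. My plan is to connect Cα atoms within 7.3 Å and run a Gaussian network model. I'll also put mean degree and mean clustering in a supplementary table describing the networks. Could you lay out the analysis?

Go ahead with 7.3 Å, which is a standard choice for a Gaussian network model. Cutoffs in that range cause trouble when someone uses mean degree and mean clustering to tell all-α from all-β proteins, because the two classes then overlap. Your groups are already fixed by SCOP, and those averages only describe the networks, so your comparison doesn't rely on their separating anything.

1. Extract each residue's Cα position and B-factor, and attach the SCOP class to the protein's record.
2. Connect every pair of Cα atoms within 7.3 Å, including neighbours along the chain. Use the same rule for both groups.
3. Assemble the Kirchhoff matrix. An off-diagonal entry is −1 for a connected pair and zero otherwise, and each diagonal entry is that residue's number of connections.
4. Diagonalise the matrix and discard the single zero mode of the connected network. Form the pseudoinverse from the remaining modes.
5. Read off the diagonal of the pseudoinverse. These values are proportional to the model's mean-square residue fluctuations, and hence to its predicted B-factors.
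6. Calculate the Pearson correlation between those values and the experimental Cα B-factors for each protein. You don't need to fit a spring constant, because rescaling the predictions leaves the correlation unchanged.
7. Plot the correlations by class and estimate the difference between the groups, with a confidence interval. Where you have several close relatives, treat the family as the sampling unit.
8. Fill in the supplementary table. Mean degree is 2E/N for E connections and N residues. Mean clustering is the average over residues of 2t/[d(d−1)], where t counts the connections among a residue's d neighbours.

State the 7.3 Å cutoff and the SCOP release in your methods, and answer your question from the two distributions of B-factor correlations.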